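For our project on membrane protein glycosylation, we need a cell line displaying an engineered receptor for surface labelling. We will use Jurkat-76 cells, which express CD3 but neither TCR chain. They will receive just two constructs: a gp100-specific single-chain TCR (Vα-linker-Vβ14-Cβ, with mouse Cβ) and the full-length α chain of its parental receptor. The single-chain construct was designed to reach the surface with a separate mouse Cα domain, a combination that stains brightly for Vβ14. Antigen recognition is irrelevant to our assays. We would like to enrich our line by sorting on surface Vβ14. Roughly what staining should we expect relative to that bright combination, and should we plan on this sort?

Surface Vβ14 requires the single chain to fold, find a partner and assemble with CD3. The construct supplies Cβ but lacks Cα, whose transmembrane charges recruit the remaining CD3 subunits, so alone it should stay largely in the endoplasmic reticulum. The full-length α chain supplies the missing domain, along with a second Vα. The issue is whether that extra domain prevents assembly.

Steric exclusion would require the tethered Vα to remain firmly seated on Vβ. However, variable domains associate fairly weakly, a flexible linker lets them separate, and no stabilizing disulfide between them is specified. The incoming Vα is also the natural partner of this Vβ. It could displace the tethered copy, or remain to one side while the constant domains pair. Either arrangement permits CD3 assembly, although an unpaired Vα may cause some retention and reduce surface levels.

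A species mismatch is possible if the parental chain carries human Cα. The constant-domain interface is well conserved, however, and mouse Cβ can pair with human Cα and assemble with human CD3. This may cost brightness but should not abolish export. Competition, which could suppress such a pairing in ordinary T cells, is absent because Jurkat-76 has no endogenous β chain to capture the α chain or consume CD3.

Finally, rearranged variable domains could spoil gp100 binding, but that is irrelevant here. The antibody needs only folded Vβ14, which either arrangement should preserve. With no endogenous receptor to contribute background, even moderate staining should separate from the negative population, and it will select cells carrying both constructs.

Plan on the Vβ14 sort. Expect clearly positive staining, probably below the bright combination and roughly half its intensity in cells expressing both constructs. A sortable population is likely, while the exact ratio is much less certain and could be off by about twofold.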